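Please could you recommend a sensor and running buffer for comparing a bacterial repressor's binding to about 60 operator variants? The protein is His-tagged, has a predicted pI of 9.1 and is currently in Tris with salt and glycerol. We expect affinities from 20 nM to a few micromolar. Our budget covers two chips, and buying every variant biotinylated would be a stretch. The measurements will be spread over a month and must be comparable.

I'd use a streptavidin SPR chip with reusable DNA capture (the ReDCaT method). Immobilise one biotinylated linker of about 20 bases, then capture each operator duplex through a complementary tail on one strand. The variants need only unmodified, desalted oligos, and one chip should last for hundreds of cycles, leaving a spare. Avoid NTA capture, since nickel surfaces can drift and you would be reloading protein every cycle.

Start at 25 °C in 10 mM HEPES pH 7.4, 150 mM NaCl, 3 mM EDTA and 0.05% Tween 20, omitting EDTA if the repressor needs a metal. If it has even one cysteine, add fresh 1 mM DTT to the running and dilution buffers each day, since disulfide-linked multimers may inflate responses and mask sequence preference. Oxidation affects repressors differently, so compare binding with and without DTT once. At pI 9.1 it may stick to both dextran and DNA, so first compare wild-type and scrambled operators at 150, 200 and 300 mM NaCl. Keep the lowest salt that gives little background, as more will weaken your poorest binders. If dextran binding persists, make the second chip a planar or low-charge streptavidin surface. Exchange the protein into running buffer, because glycerol causes large bulk shifts.

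Put linker on both reference and test cells. Anneal with a 20% excess of the untailed strand, and capture about 50 RU of duplex on the test cell. Inject protein at 30 to 50 µL/min until it plateaus, then strip back to the linker with 1 M NaCl, 50 mM NaOH for 60 seconds. Screen everything at about 100 nM and 1 µM, then run threefold titrations from 2 nM to roughly 10 µM as needed. Subtract reference and buffer blanks, normalise to captured DNA and fit at steady state.

For comparability, freeze single-use aliquots of one protein preparation and use one batch of buffer concentrate. Run a wild-type titration and scrambled control every session, and report each KD relative to that day's wild type, which largely cancels changes in protein activity.

If SPR background proves unmanageable, fluorescence anisotropy competition needs just one labelled operator, with your variants as unlabelled competitors.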